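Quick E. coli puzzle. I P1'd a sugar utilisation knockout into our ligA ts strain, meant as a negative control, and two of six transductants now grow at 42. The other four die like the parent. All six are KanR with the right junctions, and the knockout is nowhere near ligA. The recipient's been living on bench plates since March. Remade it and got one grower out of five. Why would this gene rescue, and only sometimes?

The knockout almost certainly isn't rescuing. Most likely your recipient has accumulated ligA revertants or suppressors during its months on the bench, and some of the cells you transduced could already grow at 42. A real effect of the knockout should show up in every correct transductant, and remaking it from the same plates would just resample the same mixture.

To check, plate dilutions of the untransduced bench culture at 30 and 42, alongside a culture from the frozen stock. Your numbers suggest that something like a quarter of the bench cells will grow at 42, whereas survivors from a clean stock should be rare. If both are clean, suppressors are probably being selected during the transduction, so check that adsorption, recovery and plating all stay at 30 or below. Donor ligA+ is unlikely to come along with such a distant marker.

For the remake, streak from the freezer at 30, test a few single colonies for death at 42, and transduce a culture from one that passes. Purify six transductants on kanamycin with citrate, retest them and freeze them promptly. If there's no good frozen stock, purify a tight ts colony from the bench plate and sequence ligA.

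Recheck any other strains built from those plates, especially apparent rescues, because they could have the same problem.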